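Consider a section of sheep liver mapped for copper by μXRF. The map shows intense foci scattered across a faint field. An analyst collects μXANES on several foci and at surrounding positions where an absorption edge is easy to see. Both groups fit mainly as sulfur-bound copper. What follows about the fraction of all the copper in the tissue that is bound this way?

Signal grows with copper content, so usable spectra come only from above some loading threshold. Both groups exceed it, so their agreement cannot constrain what lies below.

Let w be the sampled intensity range's share of background-subtracted map counts, and f its sulfur-bound fraction. Conservation of mass gives

f_bulk = w × f + (1 − w) × f_rest.

Because f_rest is unmeasured, taking w = 0.3 and f = 0.8 permits anything from 0.24 to 0.94. Additional similar points leave that interval open. Therefore, measure f_bulk by bulk XANES on matched frozen liver, and compare the foci against that.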